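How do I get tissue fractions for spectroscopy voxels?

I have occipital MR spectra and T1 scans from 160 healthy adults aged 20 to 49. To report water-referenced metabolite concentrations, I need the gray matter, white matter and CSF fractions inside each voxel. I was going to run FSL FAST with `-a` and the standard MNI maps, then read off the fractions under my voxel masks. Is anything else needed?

FAST's tissue estimates from a T1 scan depend on the priors it starts with. MNI initialization can inflate white matter at the expense of gray, and that error would enter your water correction. Homemade priors averaged from such output retain part of it.

Build yours from a prior-free pass instead. Segment every bias-corrected, extracted brain in native space without priors and inspect the partial volume maps. Make one template per decade by scaling to a common gray matter intensity, aligning rigidly to MNI and averaging. Refine it through coarse-to-fine nonlinear registration and reaveraging until the root mean square change flattens. Apply the final warps to the partial volume maps and average the tissues separately.

Now register the appropriate priors to each person and segment again, passing the maps with `-A` and the transform with `-a`. Add `-P` so that they also shape the final classification. Each fraction is the mean of the new partial volume map within your mask.

The evidence is limited, and a gain over prior-free segmentation is expected for gray matter but unproven for white. Check both against manual occipital labels in held-out scans.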